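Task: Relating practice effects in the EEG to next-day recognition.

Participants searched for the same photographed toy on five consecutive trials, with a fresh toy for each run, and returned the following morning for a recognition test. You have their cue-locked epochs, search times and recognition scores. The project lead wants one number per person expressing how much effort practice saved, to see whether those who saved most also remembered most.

A quick correlation could yield the opposite of the right conclusion. Scoring savings as a drop in the late positive component assumes that the wave is positive. Object photographs can instead evoke a frontocentral negativity that fades with practice, so the people whose component shrank most would rank as saving least.

To fix this, settle the component's identity before correlating anything. With averaged mastoids and a 200 ms pre-cue baseline, combine all repetitions and inspect Fz, Cz, Pz and the 475–700 ms scalp map. Retain conventional scoring if you find a centroparietal positivity.

If you find a sustained frontocentral negativity, use its signed mean at Cz:

Reduction = mean of presentations 2–5 − presentation 1.

Larger positive values now mean more shrinkage. Correlate these with recognition.

Keep separate scores for the N2 at 200–250 ms and the N400 at 350–450 ms. If the late effect shares the N400's map and repetition pattern, the correlation may concern familiarity. Its link to effort is tentative, so compare it with search speed and report it as an amplitude reduction.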